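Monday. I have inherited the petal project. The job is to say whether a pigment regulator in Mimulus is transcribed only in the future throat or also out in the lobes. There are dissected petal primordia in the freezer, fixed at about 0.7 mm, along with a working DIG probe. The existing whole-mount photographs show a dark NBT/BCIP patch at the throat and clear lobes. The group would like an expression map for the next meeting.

These pictures form when alkaline phosphatase deposits enough precipitate to see in transmitted light. A block of expressing cells shows up readily, but a solitary one might never become visible. Clear lobes therefore don't answer my question, and tracing the patch could make the domain too small.

I need tyramide amplification and a confocal, although there is just one gene. Once fresh petals are hybridized and washed, I'll kill their own peroxidase with hydrogen peroxide and block. Mouse anti-DIG goes on first, then peroxidase-tagged goat anti-mouse, each washed out, then Alexa Fluor 488 tyramide. I'll begin with the kit conditions and adjust until sense samples show nothing. I must allow two days for ClearSee plus 1% Calcofluor White, since I need walls to assign grains of signal to cells.

My stacks have to reach the lobe edges. The map will show every cell with clustered grains, placed by its distance from the base over petal length.

I'm extrapolating from slim evidence in leaves. Comparing the new map with the old photographs will show whether anything was missed here.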